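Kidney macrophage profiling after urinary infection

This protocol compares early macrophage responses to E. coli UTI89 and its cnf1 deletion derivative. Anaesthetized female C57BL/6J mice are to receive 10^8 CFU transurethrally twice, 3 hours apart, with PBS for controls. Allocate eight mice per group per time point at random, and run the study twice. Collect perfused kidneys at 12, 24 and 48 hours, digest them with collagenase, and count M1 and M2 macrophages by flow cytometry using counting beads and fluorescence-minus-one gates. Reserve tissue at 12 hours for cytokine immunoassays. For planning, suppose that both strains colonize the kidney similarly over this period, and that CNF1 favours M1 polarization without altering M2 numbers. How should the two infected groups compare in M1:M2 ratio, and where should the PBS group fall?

Let's write M1 over M2 for each group. If CNF1 raises the numerator and leaves the denominator alone, UTI89 gives the higher ratio. Could bacterial load mimic that? It would take a consistent shortfall of the mutant in the kidney, and we have stipulated similar colonization, so we can set that aside.

Now we walk through the handling. Anaesthesia, two catheterizations and fluid refluxing towards the kidney can cause mild inflammation. All groups get these, though, and their effect should be small beside infection. They may lift the PBS baseline, but are unlikely to reorder the groups.

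At harvest, perfusion removes blood monocytes, which helps us. Warm collagenase can clip surface markers, carry endotoxin and release some macrophages better than others. Beads won't correct that recovery bias, and fluorescence-minus-one gates won't restore lost epitopes. But a short, shared digestion leaves little time for marker proteins to be induced, and it would need to affect the two infections quite differently to reverse their ranking. We have no good reason to expect that.

So we expect the highest M1:M2 ratio with UTI89, an intermediate ratio with the cnf1 deletion, and the lowest with PBS. The mutant should exceed PBS because it still carries LPS and other stimuli that recruit and activate inflammatory macrophages. The two infected groups should differ through M1 counts, with similar M2 counts, although our assumptions don't fix the size of that gap or when it peaks.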